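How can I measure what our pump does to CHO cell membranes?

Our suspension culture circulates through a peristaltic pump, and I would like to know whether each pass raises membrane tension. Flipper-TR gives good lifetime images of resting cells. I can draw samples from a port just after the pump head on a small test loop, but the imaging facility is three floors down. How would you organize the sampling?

Bring fixative to the port. Live cells may recover on the stairs, whereas cells stained alive and fixed while stretched can keep a longer lifetime. The interval between pump and fixative matters most, so aim for a minute or less.

1. Load the cells with 1 µM Flipper-TR for 40 minutes at 37 °C before pumping.
2. Take aliquots before the pump, straight after it, and after ten minutes of rest.
3. Put other stained cells into full-strength and half-strength PBS, and fix the latter while swollen, keeping each buffer's strength unchanged.
4. Treat all five with 4% paraformaldehyde for 15 minutes at room temperature, and rinse twice.
5. Mount on poly-L-lysine and image equatorial membranes at a consistent time after fixation.
6. Fit I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2) and keep the lifetime contributing most photons.

The approach rests on a single cell line, so the PBS pair is your check that it transfers. If the swollen sample isn't higher, you cannot interpret an absent pump effect. Report shifts relative to fixed controls, without converting them to absolute tension.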